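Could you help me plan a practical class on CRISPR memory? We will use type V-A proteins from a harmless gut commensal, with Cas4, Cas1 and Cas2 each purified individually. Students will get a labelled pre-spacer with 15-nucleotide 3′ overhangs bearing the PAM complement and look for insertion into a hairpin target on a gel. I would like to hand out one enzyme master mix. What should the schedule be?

Keep Cas4 out of that master mix. Cas1 can silence type V-A Cas4, leaving your overhangs untrimmed and the students without product bands. Schedule 30 minutes at 18 °C with just the pre-spacer and about 5 µM Cas4, in buffer with magnesium and DTT. Students then add 1 µM Cas1, 5–10 µM Cas2 and target for 30 minutes at 30 °C. Rehearse both orders beforehand, as the evidence comes from one system, and adjust the digestion so that shortened DNA survives. For a single enzyme tube, co-express and co-purify all three.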